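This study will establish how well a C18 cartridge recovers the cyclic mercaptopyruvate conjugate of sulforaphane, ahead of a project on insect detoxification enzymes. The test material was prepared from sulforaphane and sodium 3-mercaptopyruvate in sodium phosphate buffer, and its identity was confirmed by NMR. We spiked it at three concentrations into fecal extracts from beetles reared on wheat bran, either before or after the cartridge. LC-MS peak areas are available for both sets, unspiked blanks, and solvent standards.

Calculate recovery at each concentration as 100 × (mean area when spiked before extraction) / (mean area when spiked afterward), using blank-corrected areas at matched final volumes.

This ratio can be read directly. Cleanup can inflate this analyte when a sample contains its 4-amino analogue, which is 0.984 Da lighter, retains the nitrogen of a metabolized cysteine conjugate, and converts spontaneously to the hydroxy form. Our material was made from mercaptopyruvate, which has no amino group, and bran supplies no sulforaphane. The samples therefore have no source of that analogue, and we will not add a precursor search or nitrogen labeling.

Calculate the matrix factor as the area in extract spiked after extraction divided by the area in the matching solvent standard. Values below one indicate ion suppression. Report recovery, matrix factor, and the coefficient of variation at each level. If recovery is poor, analyze the flow-through and washes to locate the loss, then adjust loading or elution. Adopt the cartridge if recovery is adequate and consistent across concentrations.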